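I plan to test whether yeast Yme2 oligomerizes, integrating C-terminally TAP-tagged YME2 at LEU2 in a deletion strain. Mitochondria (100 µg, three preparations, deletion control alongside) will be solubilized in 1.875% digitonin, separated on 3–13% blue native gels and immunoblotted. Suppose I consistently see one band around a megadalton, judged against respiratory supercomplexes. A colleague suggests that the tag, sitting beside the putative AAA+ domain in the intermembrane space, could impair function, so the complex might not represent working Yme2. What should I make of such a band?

I first ask what the tag does besides allowing detection. It adds about 20 kDa and could hinder the neighbouring domain, but to mislead me about assembly it would have to create a discrete megadalton species. Its protein A and calmodulin-binding parts have little tendency to self-associate. Damage would more probably give monomers, fragments or a smear. Protein A also binds antibodies, but only after separation, and the deletion control checks the band's identity.

Next I consider digitonin and Coomassie, which add bulk along with retained lipid. Respiratory supercomplexes carry similar baggage, so they are reasonable, if rough, standards. That baggage cannot plausibly turn a roughly 115 kDa monomer into a megadalton band. Digitonin is also mild enough to preserve partners, so the mass need not all be Yme2.

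I would take the band as good evidence that Yme2 assembles into a large complex, consistent with oligomerization and unlikely to be created by the tag. It does not establish subunit number or catalytic activity. Co-purifying a second, differently tagged copy would demonstrate self-association, and rescue of a yme2 deletion phenotype would answer your colleague's separate question about function.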